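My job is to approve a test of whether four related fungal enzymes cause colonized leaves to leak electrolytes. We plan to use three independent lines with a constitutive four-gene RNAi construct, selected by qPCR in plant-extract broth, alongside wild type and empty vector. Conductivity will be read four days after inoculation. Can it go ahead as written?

An insertion-site artefact is the obvious worry, but requiring three independent lines to agree covers that. What bothers me is that completeness is certified in one setting and needed in another. Coverage can shift, leaving enough members active to hide an effect. A reporter of fibroblast activation in injured mouse hearts works well late but misses most activated cells early, probably through lag.

Broth could flatter our construct in a comparable way. Leakage would persist, and we would dismiss the enzymes wrongly.

The selection must change, since genes silenced in culture can escape in the host and even overshoot wild type, constitutive promoter or not. I'll ask for all candidates and both controls on leaves, in triplicate, sampled early and at day four. We'll measure each target against fungal references and select on that.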